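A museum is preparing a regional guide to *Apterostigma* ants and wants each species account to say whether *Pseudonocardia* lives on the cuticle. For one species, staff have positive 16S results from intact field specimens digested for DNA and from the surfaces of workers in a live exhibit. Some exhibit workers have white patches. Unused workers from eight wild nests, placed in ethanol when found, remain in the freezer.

**Question 1. What can the account say now?**

It can say only that the status is unknown. Digested specimens contribute internal bacteria, and early-diverging attines can carry internal *Pseudonocardia* that shares a 97% 16S cluster with cuticular forms. Exhibit workers may have been colonized since capture, however strong their signal. The years-long stability seen in *Acromyrmex* cannot be assumed for *Apterostigma*. White patches do not reveal which genus is growing.

**Question 2. What work would support a definite statement?**

The frozen field workers matter most. Staff should select newly emerged ants and foragers across the nests, because abundance varies with age, and sequence guts apart from propleural plates. In this genus, blooms can lie outside the plates, so those patches deserve their own samples. Culturing should be avoided because it can exaggerate rare strains. Gut *Pseudonocardia*, cuticular *Pseudonocardia* and cuticular Actinobacteria each get a separate score. Earlier literature should be screened for tissue, time in captivity, detection technique and number of colonies.

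The account can say "present" if wild cuticles are consistently positive. If they are adequately sampled and negative, it should say "absent" and attribute the exhibit result to probable acquisition in captivity.

**Question 3. Which checks belong before publication?**

Weak signals need comparison with blanks and a known field carrier. Dominance is unnecessary, since Actinobacteria usually supply less than a quarter of field reads. For n independent nests, all negative, prevalence has a 95% upper bound of 1 − 0.05^(1/n), given reliable detection. Eight nests leave about 31%, and only for the populations and surfaces tested.

Carriage can be patchy in *Apterostigma*, so staff should try sporadic carriers as both present and absent, compare rarefied with unrarefied counts, and see whether stricter evidence removes disagreements. Little is known about rates or sources of acquisition. Sampling the next exhibit colony at capture and again later would test for it.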